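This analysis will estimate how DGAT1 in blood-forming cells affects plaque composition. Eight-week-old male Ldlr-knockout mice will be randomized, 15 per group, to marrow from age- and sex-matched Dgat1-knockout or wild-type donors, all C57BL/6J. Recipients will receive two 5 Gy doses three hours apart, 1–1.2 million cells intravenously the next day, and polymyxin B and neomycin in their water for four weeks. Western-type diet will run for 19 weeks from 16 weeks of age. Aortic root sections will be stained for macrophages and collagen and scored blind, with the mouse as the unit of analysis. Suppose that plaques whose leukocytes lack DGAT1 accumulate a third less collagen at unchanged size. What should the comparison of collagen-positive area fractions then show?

The collagen-positive area fraction in recipients of knockout marrow should be about two-thirds of that in controls. For example, 30% in controls would fall to about 20%. Because plaque size is unchanged, the loss of collagen carries straight through to the fraction.

Surviving host leukocytes with intact Dgat1 could dilute the difference, but they would have to supply a large share of the plaque's cells to hide it. A total of 10 Gy is myeloablative in this strain, a million matched cells is ample, and blood myeloid cells should be roughly 90% donor-derived or better when the diet starts eight weeks later. The lesions then grow mainly from those cells and their descendants. Even a 10% host contribution, acting proportionally, would only trim a 33% reduction to about 30%.

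If variation between mice is roughly 25–30% of the control mean, 15 per group gives about 80–90% power. We will report the difference with its confidence interval and read it as reduced plaque collagen caused by loss of DGAT1 in blood-forming cells.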